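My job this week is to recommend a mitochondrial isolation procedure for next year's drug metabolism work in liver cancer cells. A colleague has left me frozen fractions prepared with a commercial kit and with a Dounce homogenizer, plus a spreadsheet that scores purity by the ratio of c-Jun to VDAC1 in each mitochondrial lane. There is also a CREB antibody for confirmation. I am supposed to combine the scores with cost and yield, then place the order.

The purchase rests on that purity column, so what does it measure? It assumes that all c-Jun in the pellet came from nuclei. Yet c-Jun and Jun-D have mitochondrial pools in some human cells, HepG2 among them. A procedure that damaged mitochondria and let their contents leak might even score better, since VDAC1 would stay in the membrane. CREB cannot settle this, as it has been reported in mitochondria too.

Could I subtract the resident c-Jun? No, because its share is not established. I have to replace the column with a histone H3 result.

I will thaw all three fractions from each procedure, load 15 µg per lane, and probe for H3, VDAC1 and tubulin. Once the nuclear lanes show plenty of H3, I will take a long exposure. A procedure qualifies if its mitochondria show little or no H3, concentrated VDAC1 and only weak tubulin. Cost and yield can then decide between those that qualify. My recommendation should state that these markers say nothing about other organelles in the pellet.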